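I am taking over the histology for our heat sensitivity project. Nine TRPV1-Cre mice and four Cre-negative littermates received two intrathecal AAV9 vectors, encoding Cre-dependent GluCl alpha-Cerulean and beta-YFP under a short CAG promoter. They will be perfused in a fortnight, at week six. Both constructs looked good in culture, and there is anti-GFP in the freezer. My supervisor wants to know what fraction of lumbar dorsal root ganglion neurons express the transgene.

I must order RNAscope reagents now and count neurons by the tags' mRNA. Whatever happened in culture, protein per neuron after this injection can be too scarce for anti-GFP to separate positives from background, leaving a shaky, probably low count. The evidence for that is only qualitative, so I can stain neighbouring sections to check.

An eGFP probe recognises both tags, provided ours have not been recoded. I will cut fixed cryosections RNase-free, apply peroxide and protease, and hybridise for two hours at 40°C. Matching sections get a negative-control probe, or a positive-control probe to verify RNA quality. Then I will amplify, develop with Fast Red and costain neurons.

With imaging settings locked, my cutoff is the mean neuronal intensity on negative-probe sections plus two standard deviations. I will score at least 300 neurons per mouse and report the fraction above it.

The four injected littermates go through everything too, because uninjected ganglia cannot show leak. My figure will mean mRNA for either subunit, without proving that functional channels formed.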